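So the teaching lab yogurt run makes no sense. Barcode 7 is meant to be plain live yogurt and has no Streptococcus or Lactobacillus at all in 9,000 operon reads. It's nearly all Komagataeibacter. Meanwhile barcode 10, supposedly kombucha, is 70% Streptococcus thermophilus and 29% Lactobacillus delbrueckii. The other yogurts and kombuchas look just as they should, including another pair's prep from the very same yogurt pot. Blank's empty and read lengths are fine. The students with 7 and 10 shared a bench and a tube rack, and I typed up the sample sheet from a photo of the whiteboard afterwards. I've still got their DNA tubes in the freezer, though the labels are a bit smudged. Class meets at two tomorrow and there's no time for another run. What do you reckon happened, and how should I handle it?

Almost certainly 7 and 10 were swapped, either in the rack or on the sample sheet. Each is a textbook profile of the other's sample, and the clean blank and normal neighbours argue against contamination.

1. Compare the sheet with the whiteboard photo, then with the students' notebooks. If you find a typing error, correct it and you're done.
2. Otherwise, ask the students which tubes and barcodes they used, and look at the freezer labels, photographing them before handling smudges them further.
3. Compare barcode 10 with the other prep from that pot. A close match supports the swap, though it won't show where it happened.
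4. Keep the raw files and original sheet unchanged. Relabel both in a copy, marked as a presumed swap unless the records confirm it. If anything is graded or pooled, you can leave those two out, since you have other examples of both.

There's no need to rerun anything for class. Hang on to the DNA in case you want to check later, though it would only reveal a swap made before PCR.

Tomorrow, I'd show the results as originally labelled and let the class solve it, without naming the students. Next time, give each pair its own rack and printed labels, and have them enter their barcode as they add it.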